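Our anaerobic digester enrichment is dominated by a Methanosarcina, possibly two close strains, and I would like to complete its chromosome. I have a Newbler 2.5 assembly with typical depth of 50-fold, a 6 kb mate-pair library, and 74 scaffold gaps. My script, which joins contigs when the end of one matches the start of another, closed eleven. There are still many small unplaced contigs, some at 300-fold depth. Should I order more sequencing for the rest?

First, let your script accept strong local overlaps even when the tip of a high-depth contig disagrees, and discard that tip in favour of the unique flank. Dividing 300 by 50 suggests six copies collapsed into one contig. Such a contig often runs on into DNA bordering only one copy, so your current rule refuses it at the other five. Simply butting contigs together would be wrong too, as Newbler can leave hundreds of shared bases.

To find candidates, use each gap-facing 1,000 bases as a BLASTN query against both strands of the whole assembly. Identity above 95% within the alignment and an E-value under 1e-10 are reasonable, unoptimised starting points. Take hits that face the right way and reach into the gap, then query from those until you arrive at the opposite flank. One repeat may serve many gaps.

Examine the overhangs yourself, since no length cutoff has been established. An overhang that matches the border of a different gap is reassuring. Align each path and remove the conflicting repeat tips before calling a consensus, or you will transplant sequence between loci. Shared bases go in once.

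When a gap closes both with and without an element, try the version containing it first. A duplicated target site can make an incorrect empty join map convincingly.

Next, check the added lengths against mate-pair estimates. A shortfall of one element suggests a tandem. Map to two copies separated by 50 Ns, remembering that properly spaced pairs across them establish a tandem without locating it. An excess may mean that only one strain carries the element, so seek clipped reads supporting the empty site. Preserve similar contigs with partial depth as separate variants, whose assignment to strains will take further data.

Finally, map all pairs back, reconsider joins covered by fewer than about five reads, and correct repeat interiors with uniquely anchored long-insert pairs. Order new sequencing for what remains, which will probably include unsampled regions and PCR products across rRNA operons and long short-repeat arrays.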